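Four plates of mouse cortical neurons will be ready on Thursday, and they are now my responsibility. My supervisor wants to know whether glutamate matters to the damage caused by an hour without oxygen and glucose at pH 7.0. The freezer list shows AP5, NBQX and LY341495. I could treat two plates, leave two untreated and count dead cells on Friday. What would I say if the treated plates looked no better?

I couldn't say that glutamate is irrelevant. It binds the acid-sensing channel ASIC1a and increases its current at this pH, and those drugs leave that action intact. In cultures like mine, the three together raise extracellular glutamate severalfold and worsen ASIC1a-dependent death, even when the AP5 is pure D-AP5.

So my biggest need is an ASIC1a control. Knocking out Asic1a largely prevents the added harm, but by Thursday the practical choice is the inhibitor PcTX-1, which suppresses injury at 100 ng/ml.

I also need to read the AP5 label. The L-isomer in DL-AP5 enlarges ASIC1a currents in transfected cells, making interference with survival possible. I'll use D-AP5 at 50 µM, with the other two at 10 µM each, and match the finished media within 0.02 pH units.

Alongside live/dead counts I'll measure LDH and medium glutamate, remembering that high glutamate could be either a cause or a result of death.

Two plates will get their hour at pH 7.4 and two at 7.0. Each will carry vehicle, blockers, PcTX-1, and blockers plus PcTX-1.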